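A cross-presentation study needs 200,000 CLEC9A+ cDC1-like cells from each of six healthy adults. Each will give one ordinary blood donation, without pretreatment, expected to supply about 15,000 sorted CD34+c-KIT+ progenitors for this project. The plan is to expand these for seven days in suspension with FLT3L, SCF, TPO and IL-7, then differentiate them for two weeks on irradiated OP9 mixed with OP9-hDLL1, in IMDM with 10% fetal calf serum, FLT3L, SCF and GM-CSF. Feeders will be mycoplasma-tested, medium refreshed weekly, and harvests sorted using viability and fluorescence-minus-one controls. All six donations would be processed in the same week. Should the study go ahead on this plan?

Getting 200,000 cells from 15,000 requires about 13 sorted cDC1-like cells per starting progenitor, from every donor. If sorting recovers 70%, the cultures must contain about 19 per progenitor. Can this system be counted on for that?

The biology is sensible. FLT3L drives dendritic cell development, Notch signalling from DLL1 favours the cDC1 fate, and GM-CSF can support output in that setting. Irradiation limits feeder overgrowth, mycoplasma testing removes a common cause of failure, and the sorting controls should make the gate credible. I expect some of the right cells to appear, but none of those measures establishes how many.

The starting material is my main concern. These are progenitors from unmobilized adult blood, which generally proliferate less than cord blood cells and vary considerably between people. Expectations drawn from cord blood or marrow may therefore transfer poorly. Could the expansion week close the gap? Possibly, but total cell number can rise while dendritic potential per cell falls. As an illustration, tenfold expansion followed by one recovered cDC1 per plated cell gives only 150,000. Twice that expansion would succeed, while half that differentiation efficiency would miss badly. Nothing supplied tells us where these cultures will land.

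Could a shortfall be rescued? Pooling would sacrifice the six independent donors, and another full donation normally means waiting at least eight weeks. Processing everyone in the same week also means that all six donations are spent before the first yield is known. Against that, a three-week trial is inexpensive.

I would hold the six collections and first run the exact protocol on unmobilized blood from two other adults, counting viable CLEC9A+ cells after sorting per original progenitor. If both comfortably exceed 13, say 20 or more, proceed as planned. If either falls short of that margin, use the lower yield to calculate the input required, and secure it through a larger share of each donation or leukapheresis before booking the study donors.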